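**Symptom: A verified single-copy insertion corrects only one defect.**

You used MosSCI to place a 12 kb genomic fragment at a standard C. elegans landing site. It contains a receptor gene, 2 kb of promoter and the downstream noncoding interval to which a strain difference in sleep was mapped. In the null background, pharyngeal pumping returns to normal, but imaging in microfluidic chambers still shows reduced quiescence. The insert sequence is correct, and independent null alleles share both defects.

**Likely cause:** The fragment may be too short. Its boundaries follow the mapping, which detects only differences between strains. Shared elements needed for quiescence may lie tens of kilobases away on either side, and single-copy insertion cannot compensate for their absence.

**Remedy:** Find a sufficient span with arrays before building another insertion.

1. Tile the locus with overlapping fosmids, allowing approximately 25–40 kb both before and after the gene. Keep intact any neighbor that houses the interval.
2. Co-inject about 10 ng/µL of each with a fluorescent marker, so that they can recombine.
3. Compare against arrays carrying individual fosmids, the 12 kb fragment or only marker. Measure pumping and quiescence separately, using at least three lines per mixture and three assays per line.
4. If quiescence requires the combined clones, pare back each end, and verify that inactivating the receptor eliminates rescue.
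5. If it stays defective, try a broader span or complex genomic carrier DNA.

**Caution:** Only one locus supports these sizes, so determine yours by trimming. Extra DNA may supply enhancers or merely prevent silencing.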